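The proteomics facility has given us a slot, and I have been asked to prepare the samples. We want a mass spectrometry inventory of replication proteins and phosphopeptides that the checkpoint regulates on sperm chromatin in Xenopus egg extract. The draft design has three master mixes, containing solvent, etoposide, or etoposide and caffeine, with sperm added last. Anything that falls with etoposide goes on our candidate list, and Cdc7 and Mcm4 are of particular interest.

Adding sperm last would have me comparing normal nuclei with stunted ones. Etoposide catches topoisomerase II as it loads onto decondensing chromatin, and the resulting small nuclei carry less Cdc7 whether or not the checkpoint operates. A mass spectrometer will record that loss just as a blot would.

My main samples should instead come from one reaction, split and dosed at about 30 minutes, once I can see nuclei. All harvests will be timed from sperm addition.

Could I keep the draft and filter for caffeine reversal? That would exclude Cdc7, but Mcm4 phosphopeptides could still pass with an exaggerated effect. Their decline probably needs both reduced Cdc7 and checkpoint-recruited PP1, because the kinase normally has capacity to spare. Reversal cannot tell me that the checkpoint is sufficient.

The support for this timing is qualitative, and laboratories disagree, so I will check before using our slot. I will dose at 0, 15 and 30 minutes, with and without 5 mM caffeine, photograph nuclei, and blot topoisomerase II, Cdc7 and Mcm4. I also need to confirm checkpoint activation after late dosing.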